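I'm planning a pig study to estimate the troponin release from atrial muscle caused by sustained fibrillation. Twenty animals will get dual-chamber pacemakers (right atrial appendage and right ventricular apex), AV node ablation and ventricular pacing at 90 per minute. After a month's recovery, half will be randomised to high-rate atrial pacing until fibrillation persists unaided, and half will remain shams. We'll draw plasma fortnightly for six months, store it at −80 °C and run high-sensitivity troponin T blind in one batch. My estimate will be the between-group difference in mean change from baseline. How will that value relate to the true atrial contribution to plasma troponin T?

Troponin T carries no mark of its chamber of origin, and the ventricles hold far more muscle, so the question is whether fibrillation would injure them more in one group than in the other.

Ordinarily it could, through a fast, irregular ventricular response. Your AV node ablation removes that route, leaving both groups with the same regular ventricular rate of 90. Any release caused by chronic apical pacing or the leads is shared and subtracts out, and the month's recovery lets troponin from surgery and ablation clear before baseline. Fibrillation does abolish atrial contraction, but ventricular pacing at a fixed rate already leaves the shams without coordinated atrial filling, and the remaining haemodynamic difference is unlikely to cause much ventricular injury.

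The between-group difference should therefore approximate the true atrial contribution, expressed as the rise in plasma troponin T concentration, within the sampling error of ten pigs per group. Use the samples taken once fibrillation persists unaided, with time-matched shams, so that the estimate describes sustained fibrillation.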